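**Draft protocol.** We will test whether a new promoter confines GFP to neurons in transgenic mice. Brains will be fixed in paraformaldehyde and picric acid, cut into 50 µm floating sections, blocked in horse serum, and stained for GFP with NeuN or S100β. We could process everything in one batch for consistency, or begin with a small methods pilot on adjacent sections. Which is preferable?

**Comments.** The claim will rest on an antibody failing to bind in treated tissue. Preparation can cover a target without removing it. Lipids spotted on a membrane, for example, can lose their protein binding when blocker goes on first, possibly because it lies over them.

Your fixative probably does something comparable to GFP epitopes. Astrocytes that make the reporter can look faint beside vivid neurons, so a leaky promoter could pass as specific, however consistent the batch. Run the pilot, as follows.

1. Split adjacent sections into two sets, each including transgene-negative tissue.
2. Before blocking, heat one set in 0.1 M Tris (pH 8.0) with 50 mM glycine at 80°C for 15 minutes, then cool and rinse.
3. Stain and image both identically, taking thresholds from the matching negative tissue.
4. Compare the fractions of S100β-positive cells showing GFP. If heating raises the fraction while negative tissue stays blank, heat the main batch and report the astrocytic expression.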